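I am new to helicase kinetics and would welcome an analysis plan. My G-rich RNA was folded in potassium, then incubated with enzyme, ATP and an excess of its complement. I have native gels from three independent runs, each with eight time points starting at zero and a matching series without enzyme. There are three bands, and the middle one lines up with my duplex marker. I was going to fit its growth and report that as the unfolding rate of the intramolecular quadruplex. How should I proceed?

Follow all three bands as fractions of the lane, and take your rate from the disappearance of the intramolecular one. G-rich RNA can also assemble into intermolecular quadruplexes, and both forms end up as identical duplex. Your proposed fit could therefore describe only the intermolecular form.

Begin by settling the band identities. Run your duplex marker beside protein-free RNA annealed in potassium and in lithium. Expect the bottom band to be intramolecular (M), the middle to be duplex (D), and the top to be intermolecular (H) and weaker in lithium. A top band that needs no protein is not an enzyme complex.

Then quantify every lane, controls and zero points included. Add M, D, H and any other RNA signal, and divide each band by this sum to get m, d and h. Graph all three against time for both series.

Now work out the proportion unfolded, 1 − m(t)/m(0), and do the same for h. Ask whether m drops consistently across your runs, and whether the drop exceeds that with complement alone. This decides your conclusion. An unchanging m means no detectable intramolecular unfolding, regardless of product yield. In that event, verify the enzyme on a less stable quadruplex with two tetrads.

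For whichever fractions do fall, fit f(t) = c + A·exp(−kt), where c is the plateau and A is the amplitude. Quote each k as an apparent rate, with that species' initial fraction. Compare the size and pace of each loss with the growth of d to see which one feeds the product.

Do not assume the outcome, since selective unfolding has little evidence behind it and your helicase may open both forms. In your write-up, note that the gel misses openings that close before capture, and reports only net losses if the two folds exchange.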